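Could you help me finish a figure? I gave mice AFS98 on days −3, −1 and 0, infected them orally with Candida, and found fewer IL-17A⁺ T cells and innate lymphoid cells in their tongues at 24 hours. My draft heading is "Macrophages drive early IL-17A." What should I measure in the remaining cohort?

Hold that heading. Unlike in many organs, brief blockade in infected tongue chiefly eliminates Langerin⁺ dendritic cells, leaving Langerin⁻ macrophage-like cells about as numerous as in controls.

Using a trypsin-containing digest and counting beads, quantify live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b against infected isotype controls, listing Ly6C⁺CCR2⁺ recruits separately. Don't trust CD64 for lineage, because these dendritic cells express it strongly.

The supporting evidence is limited, so let your counts decide. If only Langerin⁺ cells fall, their absence best explains your result, though surviving cells might also work differently.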